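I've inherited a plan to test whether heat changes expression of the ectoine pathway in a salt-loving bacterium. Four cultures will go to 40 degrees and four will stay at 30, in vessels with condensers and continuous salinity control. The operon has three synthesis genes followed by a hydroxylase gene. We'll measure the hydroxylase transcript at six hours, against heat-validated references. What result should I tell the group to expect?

Anyone would first ask whether evaporation will make the hot cultures saltier, but salinity is held constant, so I can drop that.

What bothers me is that the prediction is about a whole set of genes and the observation is of its last member. The far end of a shared transcript needn't mirror the near end. Polymerase might quit before reaching it, a separate promoter might feed it, or its RNA might persist for a different time.

So I can't honestly forecast the pathway from this assay. The hydroxylase modifies ectoine after it is made. Its transcript could go up while the three synthesis transcripts go down, and we'd say that heat induces the pathway. It could also stay put while they respond, and we'd abandon a real effect. Synthesis and tailoring genes can diverge in a cyanobacterium starved of nitrogen. Whether heat does anything similar here is an open question.

I'll tell the group that members of one operon may rise, fall or do nothing under a single stress, and that the present plan yields a hydroxylase result only. To learn about the pathway, I'll add an amplicon in each synthesis gene and take matched samples before heating, several times during it, and after cooling. I'll measure growth, ectoine and hydroxyectoine per cell from the same draws. We'll describe a pathway response if all four time courses agree, and otherwise name each gene's response and the product it follows.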